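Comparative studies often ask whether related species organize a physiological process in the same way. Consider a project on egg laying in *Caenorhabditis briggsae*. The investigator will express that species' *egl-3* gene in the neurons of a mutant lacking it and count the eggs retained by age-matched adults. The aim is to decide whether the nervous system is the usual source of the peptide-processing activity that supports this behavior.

A rescue experiment of this kind should include several tissues from the outset. In an insulin-dependent dauer assay in *C. elegans*, EGL-3 transgenes directed at neurons, intestine or muscle all restore some function, even though the main substrates are neuronal. Success with one promoter is thus an unsafe guide to the normal source. Whether *C. briggsae* egg laying behaves similarly must be checked directly, since laboratories obtain different patterns and full rescue limited to one cell group is a normal result.

Prepare neuronal, intestinal and muscle constructs with co-transcribed fluorescent reporters. Confirm expression, then compare egg counts in two or three lines per construct with counts in non-transgenic siblings. Designate no tissue as a negative control in advance.

Rescue from neurons alone identifies a candidate site. Wider rescue identifies several sufficient transgenes but does not demonstrate secretion.

For the normal source, the first approach to try is deletion of the native gene in each candidate tissue, accompanied by single-copy rescue. Its success is not assured, as one source may cover for another. Reserve any statement that a tissue is required until removal supports it.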